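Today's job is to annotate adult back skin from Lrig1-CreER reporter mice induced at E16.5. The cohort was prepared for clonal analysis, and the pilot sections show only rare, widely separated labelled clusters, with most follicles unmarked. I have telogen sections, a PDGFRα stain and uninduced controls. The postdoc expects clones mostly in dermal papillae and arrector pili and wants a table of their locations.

Should I expect a wider territory? I would if recombination were efficient, because this driver then also marks many sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat. Here the pilot shows rare, isolated clusters, so induction was sparse and the postdoc's expectation is the right one. I will go ahead with ordinary scoring. That means scanning each section, assigning every cluster to its anatomical compartment, tabulating the counts by mouse and checking the uninduced slides for spontaneous label. Most clones should lie in dermal papillae and arrector pili.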